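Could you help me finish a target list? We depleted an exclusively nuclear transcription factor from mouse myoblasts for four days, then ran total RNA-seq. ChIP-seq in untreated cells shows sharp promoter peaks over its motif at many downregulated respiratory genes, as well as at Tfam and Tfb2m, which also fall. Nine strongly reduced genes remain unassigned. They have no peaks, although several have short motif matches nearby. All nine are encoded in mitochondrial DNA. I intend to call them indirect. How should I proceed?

Your nine genes sit in the mitochondrial genome, and your factor stays in the nucleus. It cannot occupy their DNA, so indirect is the right call.

A missing peak deserves suspicion when the protein could be sitting on a promoter where crosslinking or antibody capture works poorly. Depending on the factor, that can happen near transcription start sites or in closed chromatin, and a responsive gene with a proximal motif then remains a candidate direct target. Here the protein and DNA are in separate compartments, so there is no binding for ChIP to overlook. Short motif matches are expected by chance.

Finish the analysis in the ordinary way:

1. Take the responsive genes from your replicated differential expression analysis, keeping the significance and effect-size thresholds you already chose.
2. Label the nuclear genes with reproducible promoter peaks over the motif as likely direct. Give no credit for diffuse signal inside highly transcribed genes.
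3. Label the nine mitochondrial genes as indirect, and give their location as the reason.
4. Prepare a table listing each gene's genome of origin, expression change, peak, motif position and assignment.
5. Offer the decline in Tfam and Tfb2m as a plausible explanation. Their products enter mitochondria and support transcription there, and TFAM also helps maintain mitochondrial DNA. Describe this route as a proposal, since your present data do not establish it.
6. If you want to pursue the mechanism, measure mitochondrial DNA relative to nuclear DNA by qPCR in depleted and control cells, and blot for both proteins. This will help distinguish fewer templates from less RNA per template.

The last step is optional and does not affect the labels. You can report these nine genes without another ChIP experiment, footprinting or motif mutations.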